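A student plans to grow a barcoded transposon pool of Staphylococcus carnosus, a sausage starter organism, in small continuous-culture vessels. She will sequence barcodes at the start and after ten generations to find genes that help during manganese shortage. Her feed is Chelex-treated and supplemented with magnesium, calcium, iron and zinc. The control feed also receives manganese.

**Why might relevant barcodes hold steady?**

Even 1 µM iron can rescue manganese-sensitive mutants, hiding their disadvantage. Evidence for this is narrow, so she should test it in her pool.

**What should she change?**

She should preculture and select without added manganese, iron or zinc. Parallel vessels should receive each separately at 1 µM, and all three together. She should keep depleted mutants that manganese rescues, even if iron does too.

**Does depletion establish manganese specificity?**

No, because several metals are missing. She should check whether each defect worsens without manganese importers, comparing against the importer-deficient parent.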